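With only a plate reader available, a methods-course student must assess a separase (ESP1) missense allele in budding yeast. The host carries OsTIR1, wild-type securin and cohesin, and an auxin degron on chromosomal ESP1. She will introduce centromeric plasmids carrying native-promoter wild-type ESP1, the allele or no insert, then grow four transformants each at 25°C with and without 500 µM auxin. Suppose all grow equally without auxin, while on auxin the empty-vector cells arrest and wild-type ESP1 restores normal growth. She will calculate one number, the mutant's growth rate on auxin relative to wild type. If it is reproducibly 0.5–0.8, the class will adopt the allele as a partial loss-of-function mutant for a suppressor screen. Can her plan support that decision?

Her number needs to reflect what the plasmid's separase can do, so the first concern is chromosomal Esp1 that escapes degradation. Some may remain, but the empty-vector arrest shows that it cannot sustain growth. Rescue by wild-type ESP1 shows that plasmid expression is sufficient and that 500 µM auxin is tolerated.

Could a completely inactive protein nevertheless appear to give partial rescue? It might bind securin and so free some residual wild-type enzyme. However, securin is normally destroyed at anaphase anyway, and in budding yeast it also helps separase reach the nucleus and become active. Competing for it should therefore do little to turn an arrest into half-normal growth or better. Conversely, a mutant protein that simply poisoned cells would be expected to slow them without auxin, and your supposed result shows no such effect.

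Centromeric plasmids do vary somewhat in copy number, and selection could favour cells with extra copies of a weak allele. That would tend to understate the defect rather than create one. Ordinary plasmid loss also affects the wild-type comparison, while agreement among four transformants argues against a chance mutation or an unusual clone.

That leaves the step from separase activity to optical density. Cells that fail to cleave cohesin can enlarge or die while still scattering light, so a ratio of 0.7 could mean either slower divisions or a fraction of failed ones. It would not mean 70% enzyme activity, nor distinguish poor catalysis from instability or impaired mitotic exit. But all of those are forms of reduced ESP1 function, and the empty vector shows how much signal cells produce without rescue. The class needs only a reproducible, allele-dependent growth defect that a suppressor could improve.

Her plan can support that decision. If the ratio is reproducibly 0.5–0.8, the class can adopt the allele as planned.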